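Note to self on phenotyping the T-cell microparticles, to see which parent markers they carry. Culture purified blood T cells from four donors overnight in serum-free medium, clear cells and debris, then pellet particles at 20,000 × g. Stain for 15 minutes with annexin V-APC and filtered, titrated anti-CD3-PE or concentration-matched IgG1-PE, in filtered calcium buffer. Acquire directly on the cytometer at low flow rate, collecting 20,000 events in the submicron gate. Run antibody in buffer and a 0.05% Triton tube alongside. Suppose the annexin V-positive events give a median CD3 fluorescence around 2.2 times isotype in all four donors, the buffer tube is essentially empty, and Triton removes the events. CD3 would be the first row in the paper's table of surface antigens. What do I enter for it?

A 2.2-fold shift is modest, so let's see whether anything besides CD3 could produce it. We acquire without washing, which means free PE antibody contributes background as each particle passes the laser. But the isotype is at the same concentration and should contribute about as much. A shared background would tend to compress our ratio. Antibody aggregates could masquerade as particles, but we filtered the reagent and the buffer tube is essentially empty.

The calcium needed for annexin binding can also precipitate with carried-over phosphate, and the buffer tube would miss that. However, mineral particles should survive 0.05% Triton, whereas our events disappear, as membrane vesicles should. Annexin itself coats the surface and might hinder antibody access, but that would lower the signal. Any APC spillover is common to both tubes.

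So we probably have vesicles, and we can now imagine how the experiment would look if they carried no CD3 at all. Both antibodies could still stick to their membranes. Matching subclass and concentration does not match variable regions, charge or PE labelling, so one conjugate might give twice the background of the other. The buffer tube would still be empty, since it offers no membrane to stick to. Triton would still remove the events, however the antibody was attached. All four donors would agree, because they were stained with the same pair of reagents.

Every observation could therefore arise with or without the antigen. CD3 on the parent cells makes its presence plausible, but does not show that detectable amounts reach the shed membrane. We cannot tell from these data which explanation holds.

To separate them, we need this same antibody on particles that lack CD3. We should prepare microparticles identically from purified B cells confirmed to be CD3-negative, and stain equal particle numbers with the same anti-CD3-PE and isotype concentrations. We can call the T-cell particles positive only if their signal consistently exceeds that background by more than the variation among negative preparations.

For now we enter "CD3: not established (2.2 times isotype in four donors, specificity unconfirmed)."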